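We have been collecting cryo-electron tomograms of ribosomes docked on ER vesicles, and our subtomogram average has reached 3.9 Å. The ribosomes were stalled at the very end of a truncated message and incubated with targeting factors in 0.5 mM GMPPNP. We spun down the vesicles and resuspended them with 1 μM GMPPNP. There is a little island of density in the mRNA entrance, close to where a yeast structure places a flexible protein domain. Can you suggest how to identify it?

The usual first move is to dock the yeast domain, but proximity is weak evidence. Try GMPPNP first. Your message leaves the entrance empty, and nucleotide that lodged there at 0.5 mM may have survived the spin.

List all additives at their highest levels. The true final level is roughly buffer concentration plus carried-over volume fraction times assembly concentration, so 5% carryover would mean 26 μM.

Compare the island with one rRNA nucleotide. If it is domain-sized or attached to a chain, start with protein or RNA. Otherwise, fit GMPPNP with its base stacked and its phosphates against basic residues or magnesium. Refine it and rival additives or ions in one half-map, and judge them in the other. Check whether your species even conserves the yeast domain.

Support for this effect is limited, so examine averages with longer messages at the same resolution, and ideally swap out the analog. Call a convincing fit a probable preparation artifact, quote the 0.5 mM and propose no role. At 3.9 Å, you may have to leave it unassigned.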